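A measurement shared by two processes can stay steady when one of them stops. Cells lacking the sorting factor AP-1 empty cargo from the Golgi at about the normal speed, because microtubule-dependent tubules carry it away unsorted. The factor's role appears when microtubules are disrupted too.

Bacteria fleeing a local source of acid offer another example. A mutant missing one receptor can swim clear using a second, so that the first seems irrelevant until both are deleted. In both settings, an unchanged result says little about the missing component.

**Worked case.**

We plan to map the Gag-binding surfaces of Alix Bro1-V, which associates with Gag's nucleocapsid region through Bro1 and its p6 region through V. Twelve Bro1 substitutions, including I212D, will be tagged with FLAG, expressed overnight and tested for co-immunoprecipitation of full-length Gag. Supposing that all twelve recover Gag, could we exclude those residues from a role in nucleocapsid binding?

Every construct retains its V domain, whose hold on p6 does the job of the tubules or the remaining receptor. Gag can reach the beads even when the contact being mapped is gone, so important residues would be scored as irrelevant.

Twelve positive lanes would therefore exclude none of them. I212D is a known example: in Bro1-V it preserves binding to full-length Gag, yet abolishes detectable binding once p6 is absent.

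Repeat the panel against Gag lacking p6, with wild-type Bro1-V as the reference. Run full-length Gag and Gag lacking nucleocapsid alongside, to confirm that each mutant still binds through V. Score a residue as needed for nucleocapsid association when binding fails only on Gag lacking p6, without claiming that it touches Gag directly.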